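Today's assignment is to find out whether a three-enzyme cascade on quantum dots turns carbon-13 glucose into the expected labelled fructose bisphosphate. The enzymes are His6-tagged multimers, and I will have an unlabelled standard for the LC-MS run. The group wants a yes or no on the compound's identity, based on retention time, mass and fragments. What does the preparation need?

A spectrum arises from whatever product the clusters make, and its peak positions do not depend on how quickly they make it. If I were after flux, I would try pathway-order additions, 10 minutes apart, with a portion of dots before each. Labs differ on that benefit, so I would check it against premixing.

But I only need an identity, and premixed clusters yield the same compound. I will pool the three enzymes, add dots, incubate, run the reaction and submit the filtered sample with the standard and a blank.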